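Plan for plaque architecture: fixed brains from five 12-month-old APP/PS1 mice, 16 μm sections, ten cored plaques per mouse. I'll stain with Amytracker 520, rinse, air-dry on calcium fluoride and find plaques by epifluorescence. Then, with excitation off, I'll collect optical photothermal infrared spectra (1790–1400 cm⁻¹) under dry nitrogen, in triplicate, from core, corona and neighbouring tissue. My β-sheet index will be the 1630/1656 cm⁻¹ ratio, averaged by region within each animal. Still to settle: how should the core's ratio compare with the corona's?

Amide I assignments come largely from purified proteins in solutions and films. Using 1630 cm⁻¹ for β-sheet and 1656 cm⁻¹ for helical and disordered protein assumes that protein dominates the absorption and that preparation preserves the structural difference. Fixed, stained, dried brain needs checking on both counts.

Amytracker is a possible concern because it concentrates where the amyloid is. To create a false contrast, it would have to absorb appreciably against the peptide backbone near 1630 cm⁻¹. Bound dye molecules are greatly outnumbered by peptide bonds, so that is unlikely. The visible probe laser could still excite or bleach the dye with epifluorescence off, but the signal is detected at the infrared pulse frequency, and changes in overall gain largely cancel in a ratio. Agreement between successive scans at modest probe power would show that damage is negligible.

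Fixation and drying can shift amide bands and add some β-like absorption to ordinary tissue protein. However, cross-β fibrils are very stable under both treatments. Erasing the contrast would require the corona's mixed proteins to become nearly as β-rich as packed amyloid, far beyond the modest changes expected.

The method also assumes that each spectrum samples the intended region. Submicron lateral resolution is ample for cores roughly 10 to 20 μm across. A 16 μm section may include some corona above or below a core, which would narrow the difference without reversing it.

The core should therefore have a higher 1630/1656 cm⁻¹ ratio than the corona, with neighbouring tissue lowest. Densely packed fibrils should give the core a pronounced band near 1630 cm⁻¹, while the corona's looser amyloid, mixed with neurites and glia, should give a weaker shoulder. That ordering should appear in the within-animal averages, with the ratio read as a relative index of β-sheet enrichment.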